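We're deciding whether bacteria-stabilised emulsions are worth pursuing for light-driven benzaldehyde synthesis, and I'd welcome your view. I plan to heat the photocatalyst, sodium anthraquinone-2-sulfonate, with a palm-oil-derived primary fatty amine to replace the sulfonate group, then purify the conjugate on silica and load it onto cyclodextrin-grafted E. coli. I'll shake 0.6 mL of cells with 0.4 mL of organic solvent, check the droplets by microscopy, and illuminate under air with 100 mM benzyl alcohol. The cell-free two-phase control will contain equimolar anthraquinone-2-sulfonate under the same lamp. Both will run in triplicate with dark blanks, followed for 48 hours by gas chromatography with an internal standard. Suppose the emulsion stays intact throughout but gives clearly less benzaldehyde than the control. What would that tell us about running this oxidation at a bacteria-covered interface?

Let's draw the catalyst in each vial. In the control we have anthraquinone-2-sulfonate, with an electron-withdrawing substituent. Light takes it efficiently to a triplet with n,π* character, whose carbonyl oxygen pulls a hydrogen atom from benzyl alcohol, and oxygen then regenerates the quinone. When we replace the sulfonate with a fatty amine, we get a 2-alkylaminoanthraquinone, with nitrogen donating directly into the ring.

Is that change big enough to matter? A remote alkyl chain would do little, but this nitrogen changes the chromophore. We should see the pale compound become orange or red as its lowest excited state takes on charge-transfer character. Such states are much poorer hydrogen abstractors and weaker oxidants, and they lose energy quickly through hydrogen bonding to water or alcohols. Better visible absorption might compensate somewhat, depending on our lamp, but we should expect a substantially worse catalyst. That alone could explain the whole shortfall, and neither equimolar loading nor dark blanks would reveal it.

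We might also lose yield because cells scatter light, quench excited catalyst or reduce benzaldehyde back to the alcohol. Those would be real costs of using bacteria, but we can't size them while the catalyst differs between vials.

So the lower yield would tell us very little about the bacteria-covered interface, and the likeliest explanation is that we weakened the photocatalyst when we anchored it. Before dropping the idea, we should compare conjugate and sulfonate without cells, in a solvent that dissolves both, such as aqueous acetonitrile, under the same lamp. If the conjugate is poor, we can attach the chain through an electron-withdrawing link, such as a 2-sulfonamide or 2-carboxamide, and confirm its activity. We can then judge the interface by using that same catalyst in both the emulsion and the two-phase control.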